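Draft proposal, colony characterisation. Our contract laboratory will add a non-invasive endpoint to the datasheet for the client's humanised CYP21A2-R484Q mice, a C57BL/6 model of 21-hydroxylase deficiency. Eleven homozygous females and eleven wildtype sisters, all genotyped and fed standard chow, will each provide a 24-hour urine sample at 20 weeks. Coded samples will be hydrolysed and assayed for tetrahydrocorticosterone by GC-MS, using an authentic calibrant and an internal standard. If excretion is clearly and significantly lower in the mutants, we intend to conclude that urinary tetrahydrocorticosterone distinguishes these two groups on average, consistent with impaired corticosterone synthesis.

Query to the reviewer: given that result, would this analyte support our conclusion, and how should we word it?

Mice make essentially no adrenal cortisol, so corticosterone is the relevant glucocorticoid, and tetrahydrocorticosterone lies downstream of the impaired 21-hydroxylation. It is only one of several metabolites, and much corticosterone leaves in the faeces. That would matter if you were estimating total production, but a minor metabolite can still distinguish two groups when it is measured reliably.

The mutant urine will also carry metabolites of accumulated precursors, some of which could share fragment ions with your analyte. However, the authentic calibrant establishes retention time and ion ratios, and extra interference in the mutants would tend to conceal a decrease. Hydrolysis preparations can contain other steroid-converting activities, and chow brings plant sterols, but both are common to the two groups and offer no obvious route to a large genotype difference. The internal standard covers subsequent processing losses, while coding protects peak integration from bias.

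Collection does something besides supplying urine, because a day in a metabolic cage is stressful. Wildtype females may raise their corticosterone more than the mutants can, widening the gap. That would itself reflect limited synthetic capacity, and you are not claiming resting values. Salt loss could increase urine volume in the mutants, but the amount excreted over 24 hours already accounts for dilution. Sex, age and background are matched, and oestrous variation is unlikely to explain a clear reduction.

Finally, the mutation could indirectly alter hepatic reduction or the balance of excretion routes. Your phrase "consistent with" leaves room for this, just as "on average" avoids promising that the assay can classify individual animals.

Yes, given that result, I am confident the analyte supports your conclusion, and you can proceed as drafted. Write: "At 20 weeks, mean 24-hour urinary tetrahydrocorticosterone excretion was lower in homozygous CYP21A2-R484Q females than in wildtype sisters (eleven per group), consistent with impaired corticosterone synthesis."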